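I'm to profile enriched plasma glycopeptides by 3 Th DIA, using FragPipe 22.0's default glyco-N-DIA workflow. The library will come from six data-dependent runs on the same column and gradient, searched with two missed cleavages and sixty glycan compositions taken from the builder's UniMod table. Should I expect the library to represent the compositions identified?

Retention mismatch is the obvious worry, but the shared column and gradient should keep it small. I also notice a handover between identification and measurement, where a fixed eligibility rule could remove an entire class. That requires some real candidates to be ineligible.

This workflow exports only glycans with UniMod identifiers. With a broad list, that can cost nearly half the identifications regardless of added runs, and direct Byonic searching with MS1-derived precursors goes deeper. But my sixty compositions come from the very table that the exporter consults, so each has an identifier.

I therefore expect the identified compositions to carry through, with none lost to that rule. I'll build the default library from the six runs and quantify the panel as planned.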